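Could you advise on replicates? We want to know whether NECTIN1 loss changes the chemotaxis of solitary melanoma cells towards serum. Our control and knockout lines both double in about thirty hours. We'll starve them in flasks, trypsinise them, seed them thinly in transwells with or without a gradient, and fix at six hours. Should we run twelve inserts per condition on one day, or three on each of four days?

Unequal proliferation is the familiar objection, but matched doubling times and a short run dispose of it.

A subtler issue is whether the assay strips away the context in which the protein acts, since repeats would then only reproduce a false negative. Immunologists meet this with an endosomal RNA signal that looks almost harmless until a second pathway stops translation and makes it deadly. Likewise, NECTIN1's restraint on a cell layer disappears when dissociated controls are given no chance to rebuild junctions.

That misleads only when the question involves cells in contact. You are asking about solitary cells, so thin, immediate seeding supplies just the state you want.

Keep your protocol and choose the four days, with fresh cultures each time. Average each triplicate, compare each line with its own no-gradient wells, and make the knockout-to-control comparison within each day. Treat days as your independent replicates.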